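Two Listeria isolates can be almost identical, yet only one carries the gene used to identify their lineage by PCR. Mobile elements have probably deleted it from the other. A screen that discards negatives then throws away a true member of the clone.

Similarly, an antibody that binds across a sugar attachment site can lose sight of its protein after PNGase F removes the sugars, possibly because the enzyme also changes an asparagine to aspartate. Both tests depend on one local feature, and report its alteration as absence.

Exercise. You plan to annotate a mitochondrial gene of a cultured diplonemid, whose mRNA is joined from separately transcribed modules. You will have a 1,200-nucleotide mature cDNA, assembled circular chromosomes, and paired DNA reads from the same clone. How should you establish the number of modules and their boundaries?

Solution. Locating modules means recognising a source from its processed product. Any search that demands close resemblance will overlook the parts that processing has changed most. An ordinary aligner would be our PCR or antibody, with base identity as its required feature. Where identity fails, a module will appear to end early, and its remainder will look like an undiscovered mini-module.

In diplonemids, dense A-to-I and C-to-U editing often lies at module ends and has just this effect. Because these changes follow rules, unlike the loss of a marker, we can adapt the detector. Align normally, then take somewhat more than each gap's length from both neighbours' genomic flanks. Extend without gaps, accepting genomic A opposite cDNA G and genomic C opposite cDNA T. If the extension fits and DNA reads exclude genomic variants, enlarge the existing modules. Search elsewhere only for what remains.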